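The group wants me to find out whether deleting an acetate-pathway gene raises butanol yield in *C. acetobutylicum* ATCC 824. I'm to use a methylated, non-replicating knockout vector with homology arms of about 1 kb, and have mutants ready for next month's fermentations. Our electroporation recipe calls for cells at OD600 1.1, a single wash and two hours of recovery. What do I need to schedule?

Most people would use the house recipe, but its low efficiency could leave me without mutants. I'll combine harvest at OD600 0.2–0.25, two cold anaerobic washes, 10% (w/v) DMSO and four or more hours of recovery. Together these yield about 3,000 times more transformants with methylated replicating plasmids. Since the benefit varies between labs, I'll first compare both recipes using such a plasmid, and confirm a clear win with another batch. Then I'll deliver the knockout vector by the full procedure, planning for only ten to twenty colonies, and verify the deletion before fermenting.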